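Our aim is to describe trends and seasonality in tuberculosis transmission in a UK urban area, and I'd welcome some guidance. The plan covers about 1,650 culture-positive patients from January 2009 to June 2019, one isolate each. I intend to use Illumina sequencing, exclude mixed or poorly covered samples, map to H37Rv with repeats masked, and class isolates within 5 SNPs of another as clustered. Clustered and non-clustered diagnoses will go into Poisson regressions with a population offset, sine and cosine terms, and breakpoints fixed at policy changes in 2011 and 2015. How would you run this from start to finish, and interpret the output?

Start by filtering the reads, mapping, calling SNPs and building the pairwise distance matrix. The 5 SNP cut-off will misplace some patients, but could that invent a pattern? Tuberculosis gains roughly half a SNP per genome per year, so most recent links fall within it, and borderline errors have no reason to follow the calendar. They should mainly blur group differences, so keep the threshold.

Tabulate monthly counts, then fit each group with a log population offset, time, slope changes at 2011 and 2015, and the annual sine and cosine pair. Check dispersion and residual autocorrelation, adjusting standard errors if needed. Compare groups through interaction terms. For trends, count links to earlier cases within a fixed window, say two years, and start in 2011 so everyone has equal opportunity to link. This leaves only the 2015 break estimable in that analysis.

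Report annual percentage change, seasonal amplitude and peak month, with intervals. Read clustered diagnoses as a delayed proxy for recent local transmission, and non-clustered diagnoses as mainly reactivated or imported infection.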